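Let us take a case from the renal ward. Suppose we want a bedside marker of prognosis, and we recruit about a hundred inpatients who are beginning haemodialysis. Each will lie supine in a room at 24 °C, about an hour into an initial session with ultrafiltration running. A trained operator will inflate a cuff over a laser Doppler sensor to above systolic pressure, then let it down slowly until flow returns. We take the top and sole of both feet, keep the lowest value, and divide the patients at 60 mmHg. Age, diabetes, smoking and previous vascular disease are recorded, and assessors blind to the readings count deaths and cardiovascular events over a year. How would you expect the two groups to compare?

What you are measuring is skin perfusion pressure, which reflects both the arterial supply to the foot and its small vessels. It is relatively unaffected by the medial calcification that makes ankle pressures misleading in renal patients. Taking the lowest of four sites should pick up patchy disease, and disease in the feet usually accompanies disease in the coronary and cerebral arteries.

The timing is the main thing I would question. Ultrafiltration can lower blood pressure and constrict skin vessels, pushing some patients below 60 mmHg who would be above it before dialysis. To erase the comparison, though, those shifts would have to outweigh the differences between patients and be largely unrelated to prognosis. Initial sessions are usually gentle, and after an hour only a few hundred millilitres will typically have been removed, often from someone who is fluid overloaded. I would expect shifts of roughly 5–10 mmHg, against differences of several tens between healthy and badly diseased feet. Some borderline patients will change groups, but everyone is measured at the same stage, and those whose perfusion falls sharply tend to have poor cardiac or autonomic reserve, which itself predicts trouble.

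The low group will probably also be older and include more people with diabetes or known vascular disease. That does not spoil a prognostic marker, although it will explain part of the association, and a hundred patients will support only limited adjustment.

I would expect the group below 60 mmHg to have more deaths and cardiovascular events, with poorer event-free survival over the year. As a rough estimate, their risk might be two to three times as high, with a wide confidence interval and some weakening after adjustment. Deaths alone may be too few to separate clearly. The design is reasonable as it stands, and the threshold should be reported as applying to readings taken an hour into dialysis.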